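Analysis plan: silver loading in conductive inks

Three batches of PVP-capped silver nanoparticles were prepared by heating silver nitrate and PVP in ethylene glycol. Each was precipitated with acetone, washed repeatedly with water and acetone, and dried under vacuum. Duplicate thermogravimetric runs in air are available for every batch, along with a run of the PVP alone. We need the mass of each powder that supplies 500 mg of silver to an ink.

Silver content will be taken from the final thermogravimetric residue. That reading is sound when silver is the only component that survives heating. It can fail after sodium borohydride reduction, because acetone can precipitate sodium borate with the particles and the salt remains in the pan. These batches were reduced by ethylene glycol, and no reagent contained boron or sodium. No borate correction or phase analysis is therefore needed.

1. We will confirm that each trace reaches a stable plateau and that the PVP alone leaves negligible ash under the same programme.
2. We will calculate the silver fraction R as the final mass divided by the starting mass, using powder in the same state of dryness as that weighed for the inks.
3. We will average the duplicates for each batch and report their spread.
4. We will weigh out 500/R mg of powder per ink, using that batch's own mean.

Residual glycol and polymer both leave during heating, so the calculation already allows for them.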